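How dead is a dead mutant? An enzyme that grips an iron-sulfur cluster with three cysteines can lose one and still work well after the cluster is rebuilt in a tube. Plentiful iron and sulfur probably refill the damaged site, disguising a real attachment point as a dispensable one.

Likewise, a protein can be blocked by a fused tail that copies its pairing surface. A control tail, carrying a mutation that ruins normal pairing, can block it just as well, probably because the tether keeps it concentrated beside its target.

Each mutation seems to leave a remnant that the assay magnifies.

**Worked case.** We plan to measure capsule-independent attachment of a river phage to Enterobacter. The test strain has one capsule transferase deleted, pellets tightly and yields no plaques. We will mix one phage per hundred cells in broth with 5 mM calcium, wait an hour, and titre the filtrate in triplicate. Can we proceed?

The deletion is our supposedly dead mutant, and excess cells and a long wait could favour weak binding much as surplus reagents or a tether do. Attachment to remaining capsule would then be scored as capsule-independent. We must therefore inspect what is left on the surface.

Klebsiella mutants that look capsule-free, ΔwcaJ included, can keep large polysaccharide and bind most phage in an hour, probably through it, while others bind almost none. Findings conflict, so Enterobacter needs its own check. Add a different capsule mutant, a 10-minute sample and time-matched cell-free controls. Before naming any binding capsule-independent, run polysaccharide from about 10⁹ CFU per strain on an alcian blue gel, and see whether late binding follows the large material.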